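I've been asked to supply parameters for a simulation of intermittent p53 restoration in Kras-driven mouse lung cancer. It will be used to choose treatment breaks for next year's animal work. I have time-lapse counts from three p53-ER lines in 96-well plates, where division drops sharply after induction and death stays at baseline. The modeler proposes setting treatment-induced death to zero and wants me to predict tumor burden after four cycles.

That zero would drive the whole forecast, because it leaves treatment no way to remove cells. It may also be a product of the plates. These tumor cells can show arrest alone on plastic, although p53 brings both arrest and apoptosis in Matrigel and in animals. Before fitting anything, I need death measured in 3D, with matched 2D wells. A staurosporine control can't substitute, as it says nothing about whether the culture supports killing by p53.

I'll suspend each line in three parts cold Matrigel to two parts medium, starting near 5,000 cells per well of a chambered coverslip and aiming for separate colonies. Once the gels set at 37°C, they get medium and about two days to grow. Both formats then receive vehicle or 100 nM 4-hydroxytamoxifen, fresh each day. Cells without p53-ER will control for toxicity in each.

Three days later, I'll stain with calcein AM and ethidium homodimer in place, so that I lose no corpses to harvesting, and compute dead / (live + dead) at several depths. I'll fix sister gels in 2% paraformaldehyde followed by 1% glutaraldehyde, an hour apiece. After quenching, checking background, permeabilizing and blocking, I'll try cleaved caspase-3 antibody overnight at 1:200. For arrest, I'll pulse other wells with BrdU, release the colonies with cell recovery solution (45 minutes, 4°C), and trypsinize for cytometry.

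If dead fraction and caspase staining both exceed their own format's vehicle values, and death extends beyond large colony cores, the model needs a killing term as well as arrest. I'll send both datasets, identified by format.

I still can't treat a gel's dead fraction as a tumor's death rate. The agreement is only qualitative, rests on one mouse system, and isn't consistent among labs. I'll give a range of forecasts and request TUNEL and Ki67 on pilot tumors, scored by grade, before we fix the schedule.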